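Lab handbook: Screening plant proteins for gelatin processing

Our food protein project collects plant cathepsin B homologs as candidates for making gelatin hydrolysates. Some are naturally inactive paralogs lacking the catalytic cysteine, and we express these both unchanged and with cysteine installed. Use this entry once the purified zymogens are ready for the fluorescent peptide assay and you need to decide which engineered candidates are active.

1. Handle each mutant alongside its unchanged parent, a pepsin-only mock, unprocessed zymogen, blanks, and an active relative. The parent provides the main benchmark for rescue.

2. Activate on pepsin beads at pH 4 and room temperature, sampling densely during the first five minutes and then up to thirty. A repaired paralog may peak early and consume itself.

3. Add 10 µM pepstatin A, spin out the beads, and assay immediately, since waiting can cost activity. Start with 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT, measuring initial slopes across several pH values.

4. Accept candidates whose rates reproducibly increase with processing and concentration while parent and mock remain at background. Confirm gelatin digestion with pepstatin present. Check by gel that processed parent survived, because a degraded control proves nothing.

5. Keep such candidates even if E-64 inhibits weakly or DCG-04 fails to label them. Their other substitutions may hinder binding, so those customary filters can discard working enzymes.

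6. Repeat with an independent preparation to help exclude contamination. Evidence for this behavior is limited, so titrate E-64 to learn each candidate's sensitivity.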